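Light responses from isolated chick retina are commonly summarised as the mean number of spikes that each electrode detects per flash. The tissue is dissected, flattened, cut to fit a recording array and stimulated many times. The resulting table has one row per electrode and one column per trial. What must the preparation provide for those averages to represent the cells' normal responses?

Write the expected count at electrode i on trial t as R(i) × S(i,t), where R is the normal response and S is the fraction that the tissue can currently deliver. The trial average estimates R only if S stays near one.

If cutting harmed only the rim, S would remain near one centrally, and any outline would serve. Chick retina, however, readily supports spreading depression. This depolarising wave starts at a minor injury and moves a few millimetres per minute, driving S down at electrode after electrode. Discarding edge channels cannot remove that bias, and neither can averaging more channels.

The remedy must therefore remove the starting points. Corners tend to trigger waves even in high magnesium, and folding injures tissue too. Select an area that has never folded and cut out about 2–3 mm, settling for less if a fold is close. Round all corners before moving it, and use a drawing in place of an orientation notch.

The evidence for rounding is observational, so test S directly by confirming that repeated flashes give steady responses across the array.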